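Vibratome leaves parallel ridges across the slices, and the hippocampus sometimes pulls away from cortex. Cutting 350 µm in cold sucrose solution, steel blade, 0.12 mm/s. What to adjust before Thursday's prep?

Parallel ridges usually mean blade chatter or vertical vibration, so start with a new blade, clamped evenly in a clean holder. Run the vibration calibration if your machine has one, aiming for under 1 µm of vertical deflection. Your speed and thickness are reasonable.

If that doesn't cure it, work through these:

- The block may be moving, which would also explain the separation. Keep it short, blot its base, use a thin film of cyanoacrylate and tighten the stage. Glue 3 to 4% agar behind it for support.
- The blade may be pushing the tissue. Use about 1 to 1.5 mm amplitude and the manufacturer's clearance angle, slowing to 0.06 to 0.08 mm/s if the block visibly compresses.
- Meninges or stray glue may be catching the edge. Remove loose membranes and keep glue off the sides.

Before Thursday, cut some 2 to 3% agarose. Ridges in that implicate the blade or machine, while smooth sections point to tissue mounting. If they persist with a new blade and everything tight, borrow another slicer and have yours serviced.

Some separation is normal, because the ventricle lies between hippocampus and cortex. It is harmless if the hippocampus is intact and you don't need the cortical connections, and a wide-bore transfer pipette helps keep the two together.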